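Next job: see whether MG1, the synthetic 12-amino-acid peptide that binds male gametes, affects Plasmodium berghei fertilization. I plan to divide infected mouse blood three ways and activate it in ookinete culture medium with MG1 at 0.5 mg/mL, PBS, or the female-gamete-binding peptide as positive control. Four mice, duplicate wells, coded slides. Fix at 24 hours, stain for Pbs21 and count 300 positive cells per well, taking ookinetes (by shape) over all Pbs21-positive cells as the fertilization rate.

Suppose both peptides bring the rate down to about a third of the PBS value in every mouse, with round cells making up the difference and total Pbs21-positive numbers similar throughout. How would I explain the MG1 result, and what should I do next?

Let's follow a female from the moment she enters the medium. Within about ten minutes she rounds up and leaves her red cell, and males arrive over the next half hour or so. She makes Pbs21 over the following hours whether fertilized or not. If fertilized, she passes through a retort stage and becomes an ookinete by 24 hours. Otherwise she stays round. Similar Pbs21 totals therefore tell us that females activated and persisted normally, and the extra round cells are what failed fertilization should leave.

Now suppose she is fertilized and then sits all day in MG1, at roughly 0.35 mM. Could that arrest her as a round zygote? It could, but to explain our result it would have to stop two thirds of zygotes before any elongation while sparing Pbs21 expression and cell numbers. General toxicity would more likely leave retorts, misshapen forms or fewer positive cells. With a peptide that binds males, selective early zygote arrest is the less likely explanation.

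Next we follow the male, who meets MG1 as he emerges and has only minutes of vigorous swimming in which to find a partner. Whether MG1 hampers his release, movement, attachment or fusion, we get the same round female. That leaves the precise step open, but each route reduces fertilization.

We would read this as MG1 cutting fertilization by about two thirds, most likely by binding a male surface molecule involved in the encounter with the female. Matching the positive control does not show that the peptides block the same interaction. Next, we count exflagellation centres and watch motility and attachment at about 15 minutes, and run a dose series against scrambled MG1. We also add MG1 one to two hours after activation, when we expect it to have little effect. Then we can identify its target by crosslinking and pull-down, and test transmission in mosquitoes.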